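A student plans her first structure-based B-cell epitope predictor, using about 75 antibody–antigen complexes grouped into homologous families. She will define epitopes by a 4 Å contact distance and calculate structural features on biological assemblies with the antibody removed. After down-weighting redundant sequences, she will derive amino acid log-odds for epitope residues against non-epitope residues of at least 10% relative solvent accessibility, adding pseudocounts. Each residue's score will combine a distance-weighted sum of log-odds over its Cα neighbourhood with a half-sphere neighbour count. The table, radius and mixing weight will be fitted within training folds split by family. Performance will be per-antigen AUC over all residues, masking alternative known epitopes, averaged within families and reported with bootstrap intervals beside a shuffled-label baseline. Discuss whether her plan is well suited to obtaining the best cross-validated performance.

I find it useful to ask which residues are present at each stage of this calculation. The 4 Å rule produces positives that are almost all exposed. The log-odds table compares them with exposed negatives, so the protein core drops out. Buried residues then return, both as neighbours in the weighted sum and as negatives in the AUC, where they might make up roughly a third of the antigen.

The table therefore learns a different contrast from the one being scored. Against all non-epitope residues, leucine, valine, isoleucine and phenylalanine would tend to be penalized because they are common in cores. Against surface residues alone, much of that penalty disappears, and some hydrophobic types may become favourable, while lysine and glutamate lose credit for being exposed. This better isolates antibody preference, but it discards burial information that an all-residue AUC rewards. Summing over crowded interior neighbourhoods could amplify misplaced positive scores.

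Could the half-sphere count repair this? It measures burial directly, so it should recover a good part of the loss. Still, it is an imperfect measure, and one mixing weight cannot restore twenty separate amino acid contributions. I would expect a modest cost to remain.

The other risks look well handled. Family splits and fitting within training folds limit leakage, while removing the antibody prevents its atoms from revealing the answer. Biological assemblies keep subunit interfaces from appearing exposed, pseudocounts steady rare residues, and masking avoids penalizing other known epitopes. Shuffled labels establish chance performance, although they would not reveal the background mismatch.

I think her evaluation is valid, but the surface-only background risks falling short of the best cross-validated score. I would make one change: derive the table against all non-epitope residues by default, retaining her version as an alternative selected within the training folds. I am confident about the mismatch and moderately sure the change will help, with any gain mainly reflecting better separation of surface from core.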